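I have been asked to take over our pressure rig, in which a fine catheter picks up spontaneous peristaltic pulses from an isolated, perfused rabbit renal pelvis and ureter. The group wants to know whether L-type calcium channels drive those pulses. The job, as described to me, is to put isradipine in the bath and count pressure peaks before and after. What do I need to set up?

A catheter changes the readout, but I would still be resting a channel assignment on one dihydropyridine. In isolated mouse renal pelvis, isradipine at 1 µM wipes out detectable Ca²⁺ waves, possibly in part through T-type block, whereas the same concentration of nicardipine leaves their rate and travel mostly unchanged. I can't assume that rabbit tissue shares this behaviour, or that it escapes it.

So I need four sets of preparations, for isradipine, nicardipine, vehicle and the T-type blocker TTA-A2. Each preparation supplies its own baseline. I'll go from 1 nM to 10 µM in tenfold increments, waiting ten minutes and recording for five at each. I'll also film the wall, since a flat pressure trace could hide local movement.

If both dihydropyridines quiet the tissue at submicromolar levels, I'll tell the group that the evidence favours L-type dependence. An effect of TTA-A2 would point to a T-type contribution without revealing isradipine's target. If only isradipine works, I'll write "isradipine-sensitive, nicardipine-resistant pressure pulses" and attach no channel to them.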